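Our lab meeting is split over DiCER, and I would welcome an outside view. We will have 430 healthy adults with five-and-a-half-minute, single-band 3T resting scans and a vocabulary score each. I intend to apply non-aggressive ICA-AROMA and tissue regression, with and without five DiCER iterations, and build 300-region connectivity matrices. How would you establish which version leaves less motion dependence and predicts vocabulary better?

ICA-AROMA finds different components each time it runs on scans like yours, and those differences survive averaging over hundreds of people. Motion metrics and prediction accuracy both change on identical data. DiCER widens the spread: five iterations can roughly double the range of mean QC-FC, and accuracy can move between reruns by as much as the usual gain from changing pipelines. One run per version could therefore pick a winner by luck.

Freeze your preprocessing, exclusions and cross-validation folds. Run ICA-AROMA about ten times on everyone, with different random starts, since one fixed seed only reproduces one solution. Send each output separately down both branches, through regression, DiCER where applicable, filtering and connectivity estimation.

Within each run and branch, obtain QC-FC by correlating every edge with mean framewise displacement across participants. Calculate its mean, its dependence on distance between regions, and vocabulary prediction accuracy.

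Book roughly ten times the computation, and bring your lab the mean, minimum and maximum of all three outcomes for each version, judging DiCER's benefit against those ranges.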